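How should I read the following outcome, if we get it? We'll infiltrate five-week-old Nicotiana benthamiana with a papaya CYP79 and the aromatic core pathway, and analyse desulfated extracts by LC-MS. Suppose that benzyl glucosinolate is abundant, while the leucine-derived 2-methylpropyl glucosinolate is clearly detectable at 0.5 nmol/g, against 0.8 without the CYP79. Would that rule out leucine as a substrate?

Your comparison asks untreated tissue to tell you what treated tissue makes on its own account. That works only if the treatment leaves native production alone. Where it depresses that production, even a total below the control can contain something new.

In these leaves, the 2-methylpropyl background can become undetectable with a vigorous phenylalanine-using CYP79. Competition for the downstream enzymes might explain this, though it is untested. Your candidate could be removing the host's 0.8 and supplying 0.5 itself. Subtracting would give a negative number, which you would round to zero, losing a real substrate.

Leucine would therefore remain open, with the enzyme's share anywhere from 0 to 0.5 nmol/g. The no-CYP79 value isn't a constant that can be deducted. Run CYP79A2 alongside, with identical downstream genes and strain doses, and tabulate all three treatments unsubtracted, with detection limits. If CYP79A2 makes a similar amount of benzyl product and no detectable 2-methylpropyl product, your persisting peak points to weak leucine use, which you should check by assaying oxime formation in microsomes given only leucine. State that the profile belongs to the aromatic pathway, and try the aliphatic set before ruling anything out.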